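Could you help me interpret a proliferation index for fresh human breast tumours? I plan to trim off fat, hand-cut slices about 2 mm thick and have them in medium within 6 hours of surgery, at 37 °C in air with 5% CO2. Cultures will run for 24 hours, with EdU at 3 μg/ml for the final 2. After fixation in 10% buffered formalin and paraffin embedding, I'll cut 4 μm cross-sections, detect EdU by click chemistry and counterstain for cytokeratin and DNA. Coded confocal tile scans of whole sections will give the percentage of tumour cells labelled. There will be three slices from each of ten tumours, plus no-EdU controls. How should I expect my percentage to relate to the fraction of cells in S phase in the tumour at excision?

I'll follow the tissue through the steps. Trimming and hand-cutting injure a thin surface layer, and the wait after surgery may slow cycling, but I'd expect modest losses from these. Formalin and paraffin preserve incorporated EdU, and roughly 12 µM for two hours is an ordinary pulse, too brief for toxicity to matter much. It also catches cells entering S phase during labelling, which slightly raises the count.

What worries me is the medium's job of supplying a slice with no circulation. The centre is 1 mm from either face, while oxygen from air-equilibrated medium typically supports only roughly 100 to 200 µm of cellular tissue. The interior therefore spends 22 hours short of oxygen and nutrients before seeing any label, enough to arrest replication or kill cells. EdU must then diffuse inward while outer cells take it up, and covering a millimetre of tissue could take much of the pulse. A face resting on plastic fares worse still.

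Is that enough to matter? If 200 µm at each face stays active, I have only about a fifth of the thickness labelling properly. As a rough illustration, a true index of 10% would read near 2%. Sparse, fibrous tumours may be supplied more deeply, so even the ranking of tumours could change. Inner cells will still stain for cytokeratin and DNA and enter the denominator, and no-EdU controls cannot reveal missing signal.

I'd expect your whole-section percentage to underestimate the S-phase fraction at excision substantially, probably severalfold, with a labelled rim around a nearly blank core. I'd cut slices about 300 µm thick, culture them with gentle agitation and check that labelling is even with depth. For the closest estimate at excision, I'd pulse them as soon as possible after surgery. With 2 mm slices, scoring only the intact rim is a partial remedy that measures proliferation in culture.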